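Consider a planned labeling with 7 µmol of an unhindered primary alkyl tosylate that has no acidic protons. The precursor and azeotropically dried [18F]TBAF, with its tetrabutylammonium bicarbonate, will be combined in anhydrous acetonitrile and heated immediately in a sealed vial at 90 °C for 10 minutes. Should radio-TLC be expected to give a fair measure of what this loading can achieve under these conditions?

Water would blunt the fluoride, but the drying and the anhydrous solvent take care of that.

A small charge of precursor is being heated as soon as it is mixed, which can understate its performance if other ingredients need to react together first. Copper-mediated labeling of aryl boronates is an example. There, stirring copper with fluoride for five minutes before adding precursor can roughly double conversion, probably through a copper–fluoride complex.

Such a step requires a mediator, and this vial contains none. Dissolved fluoride displaces tosylate directly, in one step, so there is no metal complex to prepare. Expect a representative conversion. Combine the reagents, heat as planned, and take the product's share of the activity on the plate as the result.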